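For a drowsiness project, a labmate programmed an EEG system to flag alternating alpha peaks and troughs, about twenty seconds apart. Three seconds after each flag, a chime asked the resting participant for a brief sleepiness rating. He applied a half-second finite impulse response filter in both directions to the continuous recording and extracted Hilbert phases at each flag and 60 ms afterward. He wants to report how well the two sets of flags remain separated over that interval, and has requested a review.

His analysis is appropriate. Two-way filtering causes trouble when an evoked response lies within the filter's reach of the moment being measured. That response can then pull opposite conditions toward a shared phase, even when they looked correct just beforehand. Here the chime comes three seconds after the flag. A half-second filter run in both directions reaches only half a second to either side, and the preceding chime and rating are long past. Both measurements therefore fall in stimulus-free EEG, and there is no reason to substitute a causal estimator.

He can finish in the ordinary way.

1. He should identify each participant's alpha frequency f from an eyes-closed spectrum corrected for the 1/f slope, and confirm that his passband covers about 0.75f to 1.25f.
2. He should keep filtering and Hilbert transforming the continuous record before cutting epochs. Flags near recording boundaries or movement artifacts should be discarded under the same rule for both sets.
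3. He should read the angles at the flag and at 60 ms, stating that peaks are 0° and troughs are 180°.
4. He should summarize accuracy at the flag by converting to radians and averaging exp(i × (measured − target)) within each participant and set. The argument of this average is the systematic error, and its modulus shows how tightly the flags cluster.
5. He should calculate each set's circular mean at 60 ms and report the wrapped difference, with its uncertainty across participants. Both means should advance by about 360° × f × 0.060, which is 216° for a 10 Hz rhythm, leaving them roughly half a cycle apart.

Some extra scatter at the later time would be unsurprising, because alpha drifts in frequency and amplitude. He can interpret the separation as a property of the spontaneous rhythm and of his flagging accuracy.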